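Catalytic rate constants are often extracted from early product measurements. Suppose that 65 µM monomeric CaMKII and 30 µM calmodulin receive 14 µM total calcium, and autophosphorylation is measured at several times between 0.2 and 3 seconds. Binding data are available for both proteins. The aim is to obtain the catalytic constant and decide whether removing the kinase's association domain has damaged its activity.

The customary fit takes fully loaded calmodulin from an equilibrium equation, which greatly overcounts active complexes when calcium and time are short. Predicted product can be 100 times too large or more. The fit compensates by shrinking the catalytic constant, and a healthy enzyme appears crippled. Allowing only full calmodulin to bind introduces an opposing error, but one of merely severalfold.

Fit a kinetic scheme instead. Give each lobe zero, one or two ions, and include free and kinase-bound versions of every state, since calmodulin usually binds kinase before it finishes loading. Conserve calcium. In each binding cycle, make kinase tighten calcium binding by the same factor that calcium tightens kinase binding. Let occupied subunits pair and react, with one-lobe complexes 10 to 20 times slower than full ones. Then adjust the catalytic constant to match the time course, and compare it with the usual value of about 1 per second.

Vary the pairing affinity before declaring damage, because it also controls yield. The bias is known only from modeling, so confirm the constant under sustained, saturating calcium.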